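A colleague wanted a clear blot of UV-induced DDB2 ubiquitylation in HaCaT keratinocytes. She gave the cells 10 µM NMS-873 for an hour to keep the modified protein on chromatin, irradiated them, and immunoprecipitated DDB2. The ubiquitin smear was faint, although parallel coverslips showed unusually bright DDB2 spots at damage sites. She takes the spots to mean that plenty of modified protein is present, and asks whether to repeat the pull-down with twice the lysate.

She should first repeat it without NMS-873. Blocking p97 in advance can strongly suppress induced ubiquitylation, probably because ubiquitin becomes tied up in older conjugates before the UV arrives. MG132 can do the same, so swapping drugs is no remedy. The bright spots show only that DDB2 is retained, and it can be retained while carrying less ubiquitin.

For the repeat, she should give 30 J/m² UV-C and lyse under denaturing conditions after 15 minutes, digesting with nuclease to recover the chromatin-bound protein. A few neighboring time points will locate her peak. Vehicle and pretreated dishes should run side by side, each with an unirradiated partner. In every lane, she should divide the ubiquitin signal by recovered DDB2, then normalize to unirradiated vehicle.

That comparison matters because results differ between labs, and depletion is an inferred explanation. If XPC ubiquitylation and free ubiquitin also fall, a general shortage is likely. Should she still need the drug, adding it at irradiation is reasonable but untested, and worth keeping only if it beats vehicle.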